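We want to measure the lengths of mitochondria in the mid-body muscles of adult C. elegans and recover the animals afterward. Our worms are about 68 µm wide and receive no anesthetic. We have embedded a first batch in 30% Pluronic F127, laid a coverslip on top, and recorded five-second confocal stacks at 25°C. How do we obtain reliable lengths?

Lengths taken straight from these stacks would confuse mitochondrial shape with the worm's travel. Planes recorded a time t apart are offset by roughly speed × t, and an uncompressed adult covers about 120 µm in five seconds. Estimating speed as gel depth divided by crossing time can understate this tenfold, because it counts only net progress.

Stopping that travel takes substantial friction against glass together with the gel's resistance. A 40 µm gap still allows about 24 µm per stack, whereas a gel-filled 30 µm gap allows only 1–2 µm. With buffer replacing the gel, expect around ten microns.

Beads set the gap, so compression = 1 − (bead diameter / worm diameter). The target of 0.5–0.6 thus requires beads 0.4–0.5 times the worm's width, although this is an extrapolation outside widths of 60–80 µm. Here, 30 µm beads give 0.56. Avoid 15 µm beads, which burst adults.

1. Dissolve F127 at 30% w/v in cold water, add uniform 30 µm polystyrene beads, and store at 4°C.
2. Pick about ten worms into 10 µL of buffer on a slide.
3. Put cold suspension around the drop and on a coverslip. It gels near 12°C, so finish within two minutes.
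4. Lower the coverslip gel side down, pressing evenly to displace the buffer until it rests on one bead layer.
5. Let it set at room temperature, and image for ten minutes at most.
6. Lift the coverslip, dissolve the gel in buffer, and pipette the worms onto a plate.

Success varies between labs, so track a landmark in several animals at five-second intervals before choosing crops or registration ranges. Tens of microns suggest too wide a gap, while a few microns of internal motion may need registration. The nose remains mobile.

Brief sessions are well tolerated, but compare recovered animals with unmounted controls. An hour weakens thrashing, and a few hours can fragment the mitochondria themselves.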